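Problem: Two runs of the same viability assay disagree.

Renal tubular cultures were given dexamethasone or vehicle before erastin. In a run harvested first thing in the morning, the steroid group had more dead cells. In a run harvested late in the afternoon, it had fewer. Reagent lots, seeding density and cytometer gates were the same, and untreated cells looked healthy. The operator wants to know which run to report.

Discarding either run could turn a real change of direction into a false claim that the steroid only harms or only protects. Dexamethasone depletes glutathione, which favors early death. It also raises ferritin and lowers labile iron, which probably explains why vehicle cultures can end up worse off.

1. Standardize the treatment, for example 1 µM dexamethasone for 16 hours followed by 5 µM erastin. Include untreated and steroid-only wells.

2. Within one run, collect wells from the start of death until control death is extensive. Include 16 and 24 hours, but locate any crossing in your own cells.

3. Score annexin V/7-AAD double-negative cells as viable. For each replicate and time, compute R as the viable fraction with steroid and erastin divided by that with vehicle and erastin.

4. Test the treatment-by-time interaction. Call it reversal only if R is below 1 early and above 1 later. Do not average over time.

5. Verify late protection by LDH release and C11-BODIPY oxidation, and check rescue by ferrostatin-1 and deferoxamine. If cumulative death falls within a group, look for lost cells or regrowth.

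6. Follow glutathione, ferritin heavy chain and labile iron through both phases. For iron, apply 1 µM FerroOrange in serum-free medium for 30 minutes and read immediately without washing. High ferritin alone does not establish protection, since it can accompany sensitization.

7. Try other inducer classes, noting exposure times. Protection may appear with sorafenib or FINO2 yet be missing with RSL3 or FIN56, so a negative result with a GPX4 inhibitor does not exclude it.

8. Vary the steroid dose and knock down the glucocorticoid receptor. Expect knockdown to remove protection and weaken ferritin induction.

This behavior is documented in a single line, and iron's causal role is unproven. Test that role by ferritin knockdown or iron repletion, and report each effect with its exposure time.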